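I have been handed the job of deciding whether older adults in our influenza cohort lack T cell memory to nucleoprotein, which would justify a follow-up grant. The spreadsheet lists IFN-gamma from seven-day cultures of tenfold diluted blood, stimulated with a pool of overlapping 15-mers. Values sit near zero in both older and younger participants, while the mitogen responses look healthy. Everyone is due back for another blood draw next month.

I cannot infer absent memory yet. Peptides may disappear from blood cultures, probably through proteolysis, before memory cells finish expanding. The mitogen would work regardless. Next month I need low-endotoxin recombinant nucleoprotein at 5 µg/mL for the week-long wells, and I will compare ages using those background-subtracted values. The pool can serve for overnight ELISpot. Since support for this explanation is slim and laboratories differ, I will first try both formats at both durations in known responders. If peptides succeed only overnight, I will treat the old zeros as likely artifacts.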